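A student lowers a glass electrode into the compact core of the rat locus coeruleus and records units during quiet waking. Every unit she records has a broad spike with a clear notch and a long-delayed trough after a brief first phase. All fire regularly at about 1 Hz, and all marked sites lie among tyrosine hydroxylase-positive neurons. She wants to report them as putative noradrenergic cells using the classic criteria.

**When do width and notch criteria mislead?**

They mislead when noradrenergic spikes lack notches or ordinary spikes are equally wide through uniform stretching. Onset-to-trough time divided by onset-to-zero-crossing time then separates them better, with values above about 1.7 marking candidates.

**Does that difficulty arise here?**

It does not. Every spike is notched and already shows a disproportionately late trough, so none is being overlooked or admitted merely for being stretched.

**How should she proceed?**

She should apply the classic criteria as planned and report the cells as putative noradrenergic.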